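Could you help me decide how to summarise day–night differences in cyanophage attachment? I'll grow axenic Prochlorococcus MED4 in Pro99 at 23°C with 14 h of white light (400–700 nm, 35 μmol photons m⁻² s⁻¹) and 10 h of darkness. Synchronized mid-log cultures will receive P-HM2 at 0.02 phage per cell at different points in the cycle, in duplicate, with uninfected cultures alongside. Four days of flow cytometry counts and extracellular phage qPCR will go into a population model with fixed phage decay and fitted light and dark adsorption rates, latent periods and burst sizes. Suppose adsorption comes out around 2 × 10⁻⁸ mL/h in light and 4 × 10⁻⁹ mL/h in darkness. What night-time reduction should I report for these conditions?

Report an approximately 80% lower adsorption rate constant at night, a fivefold drop from 2 × 10⁻⁸ to 4 × 10⁻⁹ mL/h.

A single decay rate could mislead if the lamps destroyed free phage fast enough to mimic attachment. However, your light contains no UV and is only about 2% of full sunlight. Assuming roughly 10⁷ to 10⁸ cells/mL at mid-log, the light–dark difference corresponds to extra phage removal of 0.16 to 1.6 per hour, far beyond plausible damage from such dim light. Also, qPCR still counts inactivated particles, so inactivation would not directly look like adsorption. Fixed decay is reasonable here. Give both fitted constants and their uncertainties alongside the percentage.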